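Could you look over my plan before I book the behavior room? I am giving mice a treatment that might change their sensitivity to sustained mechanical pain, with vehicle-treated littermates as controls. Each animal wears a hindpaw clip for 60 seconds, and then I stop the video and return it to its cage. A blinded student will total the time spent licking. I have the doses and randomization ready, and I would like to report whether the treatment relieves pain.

Make two changes. Have your student time paw shaking as a primary outcome too, and keep filming and scoring for roughly five minutes after unclipping. Pilot that interval to confirm it outlasts control recovery.

A mouse that hurts more may shake instead of licking, so your current plan could call a sensitizing treatment a painkiller. That competition is likely but unproven, so plot the two behaviors for each animal. Extra shaking, plus licking that persists after controls have stopped, indicates sensitization. Claim relief only if responding drops, nothing replaces it, and the mice move normally.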